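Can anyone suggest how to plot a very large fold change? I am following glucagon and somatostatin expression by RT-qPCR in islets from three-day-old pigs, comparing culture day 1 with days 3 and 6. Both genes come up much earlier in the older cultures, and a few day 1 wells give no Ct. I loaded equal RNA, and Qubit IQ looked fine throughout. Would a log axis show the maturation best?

This pattern can arise when RNase, probably from leftover acinar cells, destroys early RNA, while later cultures yield cleaner material. Assume day 1 is degraded until proven otherwise. Its RNA integrity number (RIN) is often around 3, though variable. IQ can miss such damage, and normalization may not fix it. That warning has limited evidence behind it, so check your own tubes on a Bioanalyzer before plotting. Compare only days with similar RINs, ideally 7 or better. If day 1 alone fails, start at day 3 and report why.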